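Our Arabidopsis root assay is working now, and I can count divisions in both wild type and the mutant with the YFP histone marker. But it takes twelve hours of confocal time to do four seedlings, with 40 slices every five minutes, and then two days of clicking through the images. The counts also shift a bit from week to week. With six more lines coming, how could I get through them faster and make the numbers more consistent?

I'd image less and automate the counting. Your 5,760 scans per root may also be suppressing divisions, contributing to the variation.

- Try 15 to 20 slices every ten minutes for four to six hours at low laser power, which should fit about twelve seedlings per run. Thin out your existing movies first to check that the genotype difference survives.
- Register the root tips, segment with StarDist or Cellpose, and review candidate divisions in TrackMate. Validate against your manual counts.
- Standardise seedling age, start time, temperature and recovery after mounting. Include wild type every run, and report divisions per meristem nucleus per hour.

Compare root growth with mounted, unimaged siblings, and cut the light further if imaged roots lag. Do this for each genotype, since a mutant may be more sensitive to imaging than wild type, which would exaggerate a division defect. If time remains tight, screen all six lines by snapshot mitotic index and film the interesting ones.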